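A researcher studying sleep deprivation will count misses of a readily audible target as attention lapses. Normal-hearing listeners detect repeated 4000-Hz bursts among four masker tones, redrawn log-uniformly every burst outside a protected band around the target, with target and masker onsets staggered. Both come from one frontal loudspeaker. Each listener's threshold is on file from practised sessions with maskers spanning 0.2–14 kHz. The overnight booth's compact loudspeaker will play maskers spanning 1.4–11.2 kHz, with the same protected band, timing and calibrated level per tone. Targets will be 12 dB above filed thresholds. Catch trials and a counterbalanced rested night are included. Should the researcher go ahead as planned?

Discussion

A miss can be counted as a lapse only if an attentive listener would almost always hear the target. The question is therefore whether 12 dB above the filed threshold remains a comfortable margin in the booth.

The loudspeaker change is not troubling in itself, because level per tone is calibrated and target and maskers still share one location. Nor should ordinary energetic masking change greatly, since the same protected band keeps maskers away from 4000 Hz. With randomly redrawn tones, however, much of the threshold reflects difficulty in separating the target from similar sounds, and that depends on where those tones fall.

The original range covers about 6.1 octaves and the new one covers three, yet both contain four tones per burst. Suppose, for illustration, that the protected band is one octave wide. The available range then shrinks from 5.1 octaves to two, and the average number of maskers within an octave of the target rises from about 0.8 to two per burst. Remote low tones, which were easy to ignore, are replaced by plausible competitors. Less frequency uncertainty might help somewhat, and staggered onsets aid segregation, but the stagger was already present when the thresholds were measured. Thresholds will probably rise, by different amounts in different listeners. Because psychometric functions for this kind of masking are often shallow, even a shift of several decibels could produce appreciable misses during full attention.

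The controls do not repair this. Catch trials measure false alarms, and the rested night would reveal a raised miss rate only after the data were collected. Subtracting it would not isolate lapses, because near threshold a small sleep-related loss of sensitivity also produces extra misses.

The researcher should not proceed on the filed values. The size of the shift is uncertain, but the risk to the main measure is substantial. Remeasure each rested listener's threshold in the booth with the 1.4–11.2 kHz maskers, set targets 12 dB above that, and confirm near-perfect detection in a short block before the overnight sessions.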